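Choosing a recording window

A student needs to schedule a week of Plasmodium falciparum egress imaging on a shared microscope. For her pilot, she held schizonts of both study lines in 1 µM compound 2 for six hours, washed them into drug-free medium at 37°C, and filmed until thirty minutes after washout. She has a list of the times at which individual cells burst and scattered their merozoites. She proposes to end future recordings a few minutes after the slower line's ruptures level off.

Her proposal is sound. A pilot can mislead when it contains E64, the cysteine protease inhibitor used to hold porated host cells intact. E64 can also roughly double the time to vacuole rupture and poration, which shifts the apparent window late and may conceal differences between lines. Laboratories report mixed results on this effect, so those who use the drug should check it in parallel dishes.

This pilot used drug-free medium, and egress ran to completion. Its times can be used directly.

The student should plot the cumulative fraction ruptured against time from washout for each line, find where the slower curve flattens, and add her margin. If either curve is still climbing at thirty minutes, she should record for longer. Subsequent films should begin at a fixed time within about 4.5 minutes of washout, with the same hold and temperature as the pilot. Cells already burst in the opening frame are recorded as rupturing at or before that time, and the fraction still intact at the end is reported.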